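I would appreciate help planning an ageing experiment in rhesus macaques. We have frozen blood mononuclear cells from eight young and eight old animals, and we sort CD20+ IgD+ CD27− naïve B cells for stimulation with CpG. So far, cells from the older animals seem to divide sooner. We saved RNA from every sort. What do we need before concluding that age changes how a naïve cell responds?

Most people would first rerun the sorted cells on the cytometer. That checks the sorter, but a memory cell that passed your gate once will pass again. If old animals carry more such cells, they could explain the earlier division.

Use the saved RNA instead. Sequence each animal's immunoglobulin heavy chains, record isotypes and count mutations per sequence. Use individual germline references where possible, since uncatalogued macaque alleles resemble mutations. Naïve receptors should be IgM/IgD and essentially unmutated. Compare the switched or heavily mutated share between ages. If it differs, test whether the age effect survives adjustment for it.

You may find little. Human naïve gates drawn computationally on CITE-seq protein data can hold nearly a third memory cells, varying with disease, yet fluorescence sorts look much cleaner, for unknown reasons. Reports are mixed and may not transfer to macaques, so your own sequences must decide.

Pilot extra CD20, CD21 and CD24 gates only if you find contamination. They cost cells, have only computational support in humans, and can leave the group bias intact.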